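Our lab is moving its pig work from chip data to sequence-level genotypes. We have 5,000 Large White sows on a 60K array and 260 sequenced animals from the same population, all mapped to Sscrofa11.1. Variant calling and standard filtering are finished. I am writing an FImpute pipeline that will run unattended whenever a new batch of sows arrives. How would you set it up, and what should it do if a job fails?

Most people would load every passing variant and retry failed jobs with more memory. That may get you nowhere, because FImpute can quit a chromosome over a few megabases where sequence variants are packed tightly and array coverage is thin. This is known in sheep and cattle, so check whether it applies to your pigs.

Have the pipeline start by counting array sites and sequence sites in consecutive 1-Mb windows. Save a ranked watch list of windows with low array counts against the chromosome median, putting those with high sequence counts first. Review it yourself, as there is no proven threshold.

On failure, the pipeline should strip that chromosome's top-ranked block from the map and both genotype files, rebuild the indices and try again. It should log the interval as untested.

Keep the remaining listed windows labeled in the output, because finishing does not establish accuracy. Before the first release, cross-validate in five folds, thinning held-out sequenced pigs to 60K. Warn users off windows where imputed and observed genotypes correlate below about 0.7.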